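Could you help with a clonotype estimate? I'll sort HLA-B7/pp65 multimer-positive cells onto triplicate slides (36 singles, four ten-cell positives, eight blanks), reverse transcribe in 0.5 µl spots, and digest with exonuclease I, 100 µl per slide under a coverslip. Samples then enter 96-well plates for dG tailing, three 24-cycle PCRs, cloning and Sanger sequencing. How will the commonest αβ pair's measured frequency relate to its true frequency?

Let's follow one T cell's receptor messages. The cell lands on its spot and lyses, and its α and β transcripts are copied into cDNA in half a microlitre. These molecules carry no cell barcode, so the only record that they belong together is the droplet they share.

Now we add 100 µl of exonuclease mix and lower a coverslip. That is about four times the volume of all 48 droplets combined, and it forms one continuous film. Our cDNA is not tethered to the glass, so the spreading liquid sweeps it off its spot within seconds. Could the mixing be small enough to ignore? Diffusion alone would move it only a fraction of a millimetre during the digest, roughly, but filling, lifting the coverslip and recovering liquid will carry it across the slide. The hydrophobic surroundings that separate small droplets cannot partition a flooded surface.

Our molecule now has company from 76 cells, 40 of them from the positive controls. Whichever well it reaches, it gets tailed and amplified alongside strangers. With 72 PCR cycles, even a few stray copies can give a product. Cloning then picks individual α and β molecules, so we can get clean Sanger reads that look like a pair but came from different cells.

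So the measured frequency will not be a valid estimate of the true one. We should expect positive blanks, mixed sequences and the dominant chains in most productive wells. Scored by presence, the commonest pair will probably be inflated. Scored from one colony per chain, it could be deflated: a 50% clone would give roughly 25% correct pairs under complete mixing. All three slides will share the fault. We should add exonuclease to each spot separately, about 1 µl under its own oil cover, or move each sample into its own well before digestion, and confirm that the blanks stay negative.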